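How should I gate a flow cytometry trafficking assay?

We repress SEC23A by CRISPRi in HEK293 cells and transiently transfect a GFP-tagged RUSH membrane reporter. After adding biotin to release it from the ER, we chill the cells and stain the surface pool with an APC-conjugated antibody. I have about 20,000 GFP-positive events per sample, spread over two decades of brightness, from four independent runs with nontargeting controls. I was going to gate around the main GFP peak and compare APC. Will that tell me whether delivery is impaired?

Best answer: That gate could remove the cells with the clearest defect. Your cells still have SEC23B, which can probably export a modest amount of reporter by itself. Lost capacity then shows mainly in heavily loaded cells. Widening the gate and taking one average also understates it, because modest expressers outnumber the rest. Analyze delivery by GFP level instead.

1. Gate live, single, GFP-positive cells, retaining the bright tail and the APC-negative events.
2. Make sure both detectors stay in their linear range, and titrate the antibody. If APC still levels off at high GFP, keep those events, as export may be limiting there.
3. After correcting for spillover, compute (APC − background) / (GFP − background) for every event.
4. In each run, draw low, medium and high GFP gates on the control and copy them unchanged to the CRISPRi sample. There is no standard cutoff, but the 40th and 80th percentiles are a sensible start. Settle this before comparing samples, and aim for at least 50 to 100 events per gate in each.
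5. For each gate and run, divide the CRISPRi median ratio by the control median to get R. Percentage inhibition is 100 × (1 − R).
6. Report all three gates, naming high as the main comparison beforehand. Test log R against zero across the four runs, and do the same with log R(high) − log R(low) to test load dependence.
7. Plot the ratio against GFP and look for curves that diverge. Check that GFP within each gate is similar between samples and that shifting the gates preserves your conclusion.

For VSVG in HeLa, a rough expectation is a tenth less transport at modest loads and a third less at high loads. The evidence for those sizes is thin, so let your own curves decide. Repressing both paralogs makes a useful positive control.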